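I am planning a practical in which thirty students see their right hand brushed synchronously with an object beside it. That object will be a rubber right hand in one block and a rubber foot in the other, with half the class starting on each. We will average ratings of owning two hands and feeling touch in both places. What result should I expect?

Fatigue might seem a threat, but your balanced order spreads it across both conditions. Averaging different experiences is worth a thought, since components that disagree can obscure a change. Mice that tend to switch choices after errors can even appear to repeat them when their inattentive, one-sided spells are included.

For trouble here, one rating would have to stay high enough to mask the other's fall. That can happen with a wrong-sided rubber hand, which lowers ownership while largely sparing doubled touch. Your control, however, is a foot, against which ownership drops steeply and the combined score is known to work.

Expect a clearly higher average with the hand than with the foot. Keep your combined score, calculate each student's difference between blocks, and run the usual paired t-test.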